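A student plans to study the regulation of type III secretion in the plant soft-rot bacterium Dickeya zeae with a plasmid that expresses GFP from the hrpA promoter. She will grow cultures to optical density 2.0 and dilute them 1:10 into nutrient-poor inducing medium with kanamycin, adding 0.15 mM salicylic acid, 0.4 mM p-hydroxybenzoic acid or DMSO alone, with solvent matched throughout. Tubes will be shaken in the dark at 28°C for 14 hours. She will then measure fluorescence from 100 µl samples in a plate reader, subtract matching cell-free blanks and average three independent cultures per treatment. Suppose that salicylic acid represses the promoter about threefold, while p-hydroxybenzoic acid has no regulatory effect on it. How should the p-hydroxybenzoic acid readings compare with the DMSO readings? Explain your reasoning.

Fluorescence is not being divided by cell density, so a compound that inhibited growth could look like a repressor. For that to happen, 0.4 mM p-hydroxybenzoic acid would have to appreciably reduce the cell yield. This is unlikely, because it is a mild weak acid that generally needs several millimolar or more to inhibit bacteria. With a pKa near 4.5, only a few percent or less is in the membrane-permeant form at typical medium pH. The large inoculum also needs only a few doublings in 14 hours, and the solvent is matched.

The p-hydroxybenzoic acid readings should therefore be about the same as the DMSO readings, and roughly three times those with salicylic acid.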